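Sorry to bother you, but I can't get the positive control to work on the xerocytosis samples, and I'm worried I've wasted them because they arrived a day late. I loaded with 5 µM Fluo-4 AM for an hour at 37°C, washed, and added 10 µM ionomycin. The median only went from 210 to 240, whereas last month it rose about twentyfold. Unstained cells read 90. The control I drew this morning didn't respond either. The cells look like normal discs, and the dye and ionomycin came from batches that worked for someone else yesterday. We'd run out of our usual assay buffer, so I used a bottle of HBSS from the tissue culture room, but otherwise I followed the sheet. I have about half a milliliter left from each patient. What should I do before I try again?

Check the HBSS label, because it is very likely the calcium-free kind used for passaging cells. Ionomycin needs external calcium to raise the signal in red cells. Your fresh control failed too, so the delay doesn't explain this, and 210 against 90 unstained suggests the dye loaded.

Test this on control cells first. Load them, split them between that HBSS alone and HBSS with 2 mM CaCl2 (2 µL of 1 M per mL), add ionomycin, and read after five to ten minutes. A large shift only with calcium confirms it. If neither responds, make your usual buffer fresh, leave out albumin, which binds ionomycin, and try new ionomycin and dye aliquots.

Once the control works, repeat the patients with calcium present throughout. Your usual recipe is best for comparison with last month, but HBSS without phenol red, with matched calcium and 10 mM HEPES at pH 7.4, will do.

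You probably haven't lost the samples. Each tube needs only a few microliters of blood, so half a milliliter allows many attempts. Keep it unwashed at 4°C and aim to run today, with a similarly aged control if available. Record the delay, since storage can alter resting calcium, and disregard the first run's resting values too.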